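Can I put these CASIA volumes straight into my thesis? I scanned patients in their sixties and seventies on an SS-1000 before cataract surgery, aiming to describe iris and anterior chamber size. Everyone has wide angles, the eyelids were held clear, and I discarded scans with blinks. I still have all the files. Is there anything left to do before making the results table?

Yes, edit the outlines first. Wide angles and clean images do not stop the software from trimming the pigment-shadowed root and the pupil margin. Expect roughly 3 µL of iris to be missing. Your chamber values are probably only about 1% too generous.

Go through each slice and drag the root out to the ciliary body junction, which is your priority. Include the pupil tip and the full posterior pigment epithelium. Then set the recess at the true apex and check the anterior lens line, which goes astray more often in wide angles. Get a second reader to look everything over.

Recalculate with V ≈ (π/N) Σ(A × r), where N is the number of evenly spaced full-width slices, and each of the 2N halves contributes its area A times its centroid's distance r from the scan axis. Look again if the iris decreases or the chamber shifts beyond a few percent.

My rough figures may not fit your patients or software version, so report your own before-and-after differences and acknowledge that root tracing is uncertain.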